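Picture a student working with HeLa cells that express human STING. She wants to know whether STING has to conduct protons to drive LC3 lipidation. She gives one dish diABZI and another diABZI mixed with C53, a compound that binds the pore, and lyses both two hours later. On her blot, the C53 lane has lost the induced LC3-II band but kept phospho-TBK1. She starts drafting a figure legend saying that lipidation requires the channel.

That legend is premature. Given with the agonist, C53 strands STING in puncta before the Golgi, and those puncta still activate TBK1. Most lipidation happens on vesicles beyond the Golgi, so failed transport alone could explain her blot. She should stimulate first, stain for STING and GM130 to find when their overlap peaks, and add C53 at that time, before LC3 puncta form. Expect roughly an hour with diABZI. Labs disagree about this trapping, so image both schedules in your own cells, and confirm that delayed addition lets STING enter and leave the Golgi.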